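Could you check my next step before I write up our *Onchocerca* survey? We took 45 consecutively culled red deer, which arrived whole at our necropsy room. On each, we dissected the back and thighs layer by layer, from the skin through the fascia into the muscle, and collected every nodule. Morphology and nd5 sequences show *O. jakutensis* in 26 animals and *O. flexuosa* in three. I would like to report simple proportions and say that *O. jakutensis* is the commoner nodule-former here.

Counts like yours come from whichever tissues reach the examiner. When only hides arrive, *O. flexuosa* is undercounted, because its nodules tend to remain in the back-muscle fascia while those of *O. jakutensis* peel away with the skin. Your deer arrived whole and you searched both layers, so skinning removed nothing from your view.

Go ahead as you intended. Report 26/45, or 58%, for *O. jakutensis* and 3/45, or 7%, for *O. flexuosa*, each with a binomial confidence interval, and describe *O. jakutensis* as the commoner of the two.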